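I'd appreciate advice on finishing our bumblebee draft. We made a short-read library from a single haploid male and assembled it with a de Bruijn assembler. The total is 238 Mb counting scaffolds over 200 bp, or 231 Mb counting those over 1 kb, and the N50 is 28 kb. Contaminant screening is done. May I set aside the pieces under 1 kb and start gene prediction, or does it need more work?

Short-read assemblies can swell when two differing alleles of a locus take separate paths through the graph and emerge as separate contigs. This is a concern in diploids with roughly 1% heterozygosity or more, where a fragmented draft can be far too long yet incomplete. There, one maps the reads back and looks for depressed depth and SNP density before trusting any length filter.

Your DNA came from one haploid male, so there is no second allele to separate. You do not need a parameter sweep to look for that failure, and almost no heterozygous calls is exactly what you should expect.

Go ahead with the 1 kb cutoff, which costs about 3% of your sequence, and archive the smaller pieces. Run the usual BUSCO completeness check, mask repeats, and predict genes using bee proteins and any transcripts you have. Report the cutoff with your assembly statistics. As with any short-read draft, some genes will span scaffold breaks and near-identical repeats may be merged, so inspect individual loci before claiming a gene loss.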